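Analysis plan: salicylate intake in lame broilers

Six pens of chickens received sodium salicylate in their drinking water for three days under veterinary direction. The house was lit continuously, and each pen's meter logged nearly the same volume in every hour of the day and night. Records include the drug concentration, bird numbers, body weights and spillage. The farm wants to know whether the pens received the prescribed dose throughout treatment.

Medicated water delivers drug only while animals are drinking. In mice, which drink little by day, a quickly eliminated analgesic can therefore run low for hours even when the daily total is correct. These birds drank evenly around the clock, so there was no long pause for a daily total to hide.

We will calculate each pen's dose in the standard way, as concentration × daily volume consumed ÷ total bird weight, after subtracting spillage. Each day's result will be reported as a percentage of the prescribed dose.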